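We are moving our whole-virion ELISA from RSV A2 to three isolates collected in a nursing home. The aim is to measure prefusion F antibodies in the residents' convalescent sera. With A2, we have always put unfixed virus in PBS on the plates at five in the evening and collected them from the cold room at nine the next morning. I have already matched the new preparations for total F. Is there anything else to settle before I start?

Your coating conditions need their own validation. Laboratory strains generally tolerate refrigeration, whereas many clinical isolates fare better at 20 °C. Cold can deplete prefusion F without changing total F, so your matched preparations could still understate the residents' antibodies.

1. Begin with a coat of one to two hours in PBS at a controlled 20 °C, then block and assay straight away. Treat this timing as provisional.
2. Before adopting an overnight schedule, test each isolate at 4 °C and 20 °C for 0, 12, 16 and 24 hours. Passing at 12 hours does not establish that your 16 hours are safe.
3. Measure prefusion signal P with AM22 and total signal T with palivizumab, each in triplicate with background removed. Divide P/(P + T) by its value at time zero.
4. Select the best retention that gives adequate total signal. Prefusion F also decays at 20 °C, so keep the same-day coat if neither overnight option stays near baseline.

Put both antibodies on every serum plate, and use the cold room only for isolates that pass.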